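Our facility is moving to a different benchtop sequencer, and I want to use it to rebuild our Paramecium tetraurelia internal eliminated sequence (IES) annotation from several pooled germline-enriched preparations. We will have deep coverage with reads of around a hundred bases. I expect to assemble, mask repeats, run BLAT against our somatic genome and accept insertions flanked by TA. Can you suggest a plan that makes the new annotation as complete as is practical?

A new machine still leaves you with the same read length, aligner and filter, and that combination misses about one IES in twenty. Some of the casualties are pairs with only a base or a few bases retained between them. I have a hunch that BLAT runs the two together and the filter throws out the result, but I wouldn't be surprised to find them masked away, or missing from contigs built out of mixed germline and somatic DNA. Nested and alternative-boundary forms go missing too, so don't charge the entire deficit to pairs.

Here is how I would proceed.

1. Run your pipeline and save all intermediate files, including rejected insertions.

2. Map the pooled reads straight onto the somatic genome. This is the step that buys you most, because it exposes IESs without relying on contigs. Keep positions where alignment ends exceed roughly 10% of mean coverage, depth is below about double the mean, and the nearest scaffold end is over 500 bp away.

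3. Count how many of those positions have TA, without having asked for it. You should see around 99%. Then pull out the ones your pipeline did not call.

4. Walk three dozen or so through the saved files and note where each disappears. Feed in artificial tandem pairs as well, with matching lone IESs for comparison.

5. If you catch pairs being joined and discarded, my opening bet for a repair is to break each rejected insertion into two deletions flanking a retained spacer. Insist on TA boundaries for both, start with a 26 bp minimum apiece, and require a perfect somatic sequence after removal. Where the contigs lack the site, I'd have a go at local reassembly.

6. Before trusting any splits, see that the artificial pairs come back, the lone controls stay whole, and spanning reads or sequenced amplicons from independent DNA support a sample of real cases.

Build the release on your ordinary calls, append the read-only candidates, and include splits only if steps 4 and 6 support them.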